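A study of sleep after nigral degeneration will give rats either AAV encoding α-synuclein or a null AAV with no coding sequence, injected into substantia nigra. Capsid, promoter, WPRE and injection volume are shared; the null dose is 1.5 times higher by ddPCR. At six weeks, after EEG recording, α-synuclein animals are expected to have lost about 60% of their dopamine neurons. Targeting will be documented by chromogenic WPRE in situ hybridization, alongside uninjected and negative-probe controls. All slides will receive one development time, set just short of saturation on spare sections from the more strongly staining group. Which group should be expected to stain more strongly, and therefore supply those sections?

The null group gets 1.5 times the genomes and should keep most of its neurons, while the α-synuclein group keeps about 40%. Multiplying suggests nearly four times more signal in the null animals. But chromogen saturates locally, so development time depends on the darkest cells. Losing neighbors does not make a surviving neuron paler, and transduced nondopaminergic cells remain too. That leaves mainly the modest dose advantage.

Using WPRE as a proxy for dose works when comparing vectors that each make an ordinary translated message, with WPRE in its untranslated tail. Most of the signal is then RNA, and each genome yields a broadly comparable amount. Is that true with no coding sequence? The shared promoter should still drive transcription, so I wouldn't assume the null is blank. However, accumulation also depends on the transcript's lifetime. Without a proper reading frame, ribosomes may start at incidental AUGs and terminate early, leaving a long untranslated stretch that can promote decay. WPRE helps expression but does not guarantee rescue of such a message. A mere twofold reduction in RNA per genome would outweigh the extra dose.

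The probe may also detect vector DNA, depending on pretreatment, but I'd expect that to give mostly nuclear puncta, whereas an abundant message can fill the cell body. The ddPCR titer counts genomes and says nothing about this difference. Uninjected and negative-probe controls establish background, so they cannot rank the groups either.

I therefore lean toward stronger staining in the surviving α-synuclein cells, although the null transcript might be stable, and degeneration may remove the highest expressers. That is too uncertain a basis for an irreversible development step on every slide, especially when spare sections can settle it.

My provisional choice is the α-synuclein group, confirmed by developing a few spare nigral sections from both groups side by side. If α-synuclein sections approach saturation first, they set the common time; if the null sections do, I would use their time instead.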